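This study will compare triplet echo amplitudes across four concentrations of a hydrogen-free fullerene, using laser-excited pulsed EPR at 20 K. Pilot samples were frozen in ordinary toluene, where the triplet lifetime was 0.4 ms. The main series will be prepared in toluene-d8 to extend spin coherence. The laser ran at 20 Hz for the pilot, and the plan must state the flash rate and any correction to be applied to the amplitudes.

We will keep 20 Hz and compare amplitudes without a carryover correction. A deuterated glass can appreciably prolong a triplet whose total decay rate is only a few per second, because the solvent may supply about 1 s⁻¹ of that rate. Our 0.4 ms lifetime corresponds to 2,500 s⁻¹, so losing such a contribution would change it by well under 0.1%. Flashes 50 ms apart leave 125 lifetimes for recovery. The pilot lifetime will therefore be used as it stands for all four concentrations.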